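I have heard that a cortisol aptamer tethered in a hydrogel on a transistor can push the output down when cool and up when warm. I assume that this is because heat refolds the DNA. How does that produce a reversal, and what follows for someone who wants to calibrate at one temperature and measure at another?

Start from the signal. Cortisol changes the aptamer gel, and output moves opposite to the gel's capacitance. As a simple model, write

response = A(T) × c / (Kd(T) + c),

where c is concentration, T is temperature and A is the signed response at saturation.

Depending on the sequence, A can be negative when cool, positive when warm, and zero in between, even though binding continues in solution. Your refolding idea would account for this if binding compacted the cool DNA layer and extended the warm one. It is a hypothesis, though, and an opposing contribution from the gel or anchor would also fit.

The procedure follows from the equation. At c = 0, A drops out, so blanks reveal nothing and re-zeroing repairs nothing. A near-saturating dose isolates A, while a mid-range dose also senses Kd.

Measure all three in triplicate on one device in your medium, with a nonbinding control, at your calibration temperature and your lowest, usual and highest working temperatures. Keep one curve if the specific response retains its sign and size at both doses. Otherwise, begin by trying a fixed, clearly responsive temperature, and calibrate there.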